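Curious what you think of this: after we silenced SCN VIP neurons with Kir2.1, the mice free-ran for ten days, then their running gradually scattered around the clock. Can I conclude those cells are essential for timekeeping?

Not yet. Assuming controls stayed rhythmic, you can say that normal activity in VIP neurons is needed to sustain coherent running rhythms. My best bet is that SCN cells kept oscillating but gradually lost synchrony, which fits both the slow breakdown and VIP's known role in coupling.

Alternatively, the SCN may still be coherent but unable to drive running. If you used a virus and began recording within about three weeks, the delay could also reflect rising Kir2.1 expression. Waiting four weeks before darkness would address that.

Mice with a weakened SCN can also become arrhythmic on wheels yet stay weakly rhythmic in ordinary cages. This varies between models and labs, so check yours. If the mice are still running, add infrared or body temperature recording now, since a surviving rhythm would show that a clock is still working. Ideally, include a group without wheels and compare matching early and late windows over four weeks of darkness.

The most informative next experiment is single-cell PER2::LUC imaging for five to seven days, using slices taken after behavior breaks down. Rhythmic cells with scattered phases indicate lost coupling, a coherent SCN suggests an output problem, and damped individual cells suggest that VIP neurons also sustain cellular rhythms. Dissection can reset phases, so collect under dim red light and process controls alongside. Without imaging, PER2 staining across four to six times gives a rougher answer, provided you examine variation within each SCN.

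Include a nonconducting Kir2.1 or fluorophore control, confirm silencing and coverage, and count surviving VIP cells to exclude cell loss.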